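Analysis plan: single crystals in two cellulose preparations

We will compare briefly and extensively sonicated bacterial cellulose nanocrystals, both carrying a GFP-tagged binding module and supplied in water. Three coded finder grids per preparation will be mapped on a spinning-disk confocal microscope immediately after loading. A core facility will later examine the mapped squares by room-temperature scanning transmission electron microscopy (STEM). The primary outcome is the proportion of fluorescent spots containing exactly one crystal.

Preparation. The outcome is meaningful only if crystals stay put between instruments. On grids loaded from water, drying can shift and cluster them, creating aggregates we would wrongly attribute to insufficient sonication. Registration cannot undo independent movements, and drying beforehand weakens GFP. Both preparations will therefore be deposited in 1% gelatin, which preserves spacing and fluorescence while leaving crystals visible to electrons.

We will combine 0.002 mg/mL suspension and 2% gelatin 1:1 by mass, incubate for 15 minutes at 45 °C, and cool to room temperature. Each grid will receive 5 µL, be blotted after 2 minutes, and be mapped promptly through an air objective. It will enter STEM dry, unwashed and unstained.

Scoring. A spot within a grid opening will count as matched only when its arrangement of neighbors agrees in both images. STEM will determine its crystal count. We will report single, multiple and unmatched spots for each grid.

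Validation. Evidence for this preparation is sparse, so a pilot grid will check residual displacement and contrast on our instruments, alongside a gelatin-only blank. Sizes will come from separate negatively stained grids, because lengths may appear greater in gelatin.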